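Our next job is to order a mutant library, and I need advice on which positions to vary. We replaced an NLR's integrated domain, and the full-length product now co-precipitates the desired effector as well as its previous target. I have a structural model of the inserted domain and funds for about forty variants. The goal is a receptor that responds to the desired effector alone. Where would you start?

Hold the order, because you may already have that receptor. The previous target can co-precipitate through regions outside the insert, in which case mutating the insert will not clear the band.

First join the insert's flanking domains to make a deletion, and run it beside the parent and chimera with both effectors. Separately, score helper-dependent cell death. If only the desired effector activates the chimera, specificity has switched, and a band persisting with the deletion points to association elsewhere. Design the library only if the previous target still triggers a response.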